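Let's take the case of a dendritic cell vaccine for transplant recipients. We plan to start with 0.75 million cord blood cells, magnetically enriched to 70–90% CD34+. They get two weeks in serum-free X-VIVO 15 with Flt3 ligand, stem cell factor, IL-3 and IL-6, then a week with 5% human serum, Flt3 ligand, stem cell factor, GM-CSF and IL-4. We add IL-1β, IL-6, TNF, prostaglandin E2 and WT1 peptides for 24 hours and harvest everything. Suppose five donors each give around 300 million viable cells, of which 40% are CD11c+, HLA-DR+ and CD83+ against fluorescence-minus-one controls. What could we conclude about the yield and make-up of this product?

I'll begin with the arithmetic. Going from 0.75 million to 300 million cells is a 400-fold expansion, and 40% of that harvest is 120 million cells. Joint expression of CD11c, HLA-DR and CD83 after this maturation cocktail is good evidence of a mature dendritic phenotype.

I wonder about lymphocytes left by the enrichment, since donor T cells matter in transplant recipients. The starting impurity is 75,000–225,000 cells. Even if all were lymphocytes and all survived, they would make up less than 0.1% of the harvest. Reaching just 5% would require roughly 70- to 200-fold expansion, yet the medium supplies no IL-2, IL-7 or IL-15, and there is no deliberate T cell stimulation during expansion. These conditions strongly favour myeloid cells, so substantial lymphocyte contamination is unlikely, although a routine release count would still quantify trace T cells.

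That leaves me with 180 million cells outside the triple-positive gate. Given the cytokines, I would expect mostly myeloid precursors, monocytic or granulocytic cells and less mature dendritic cells, though these three markers cannot establish their identities.

I would conclude that the process consistently yields about 120 million phenotypically mature dendritic cells per donor, or 160 per starting cell, within a mixed and probably overwhelmingly myeloid product. Doses should be calculated from that 40% fraction. A lineage panel would define the remainder, and WT1 presentation would need its own functional assay.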